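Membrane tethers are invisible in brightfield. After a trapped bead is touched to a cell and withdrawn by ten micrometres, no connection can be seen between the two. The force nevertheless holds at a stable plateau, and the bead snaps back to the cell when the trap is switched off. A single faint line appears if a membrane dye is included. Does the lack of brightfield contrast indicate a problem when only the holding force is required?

No, this is normal. Membrane tethers are typically only about 50 to 200 nm across, so they scatter too little light to show up in ordinary brightfield. The stable plateau, the snap back and the fluorescent line together are convincing evidence that a tether is present.

The holding force comes from the bead's displacement and the trap stiffness, so the tether itself need not be visible. Record the zero with the free bead at the measurement height before contact, keep the bead a few micrometres above the coverslip, and average the force once it has relaxed after the pull. Switching off the trap at the end confirms that the bead was still attached.

The main thing brightfield can hide is a second tether. Suspect one if the plateau is roughly twice the usual value or the force drops in a step to another nonzero level. Shorter, gentler contacts or a sparser bead coating make multiple tethers less common.

Routine measurements are best made without dye, since dyes and their illumination can alter membrane mechanics. Keep it for an occasional check that your contact conditions give single tethers, or try video-enhanced DIC if you need to see them without a label.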